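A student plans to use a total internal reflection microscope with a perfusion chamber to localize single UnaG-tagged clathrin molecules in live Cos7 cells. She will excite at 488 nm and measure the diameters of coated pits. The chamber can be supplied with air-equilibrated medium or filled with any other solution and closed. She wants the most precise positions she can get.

Question 1: What should fill the chamber?

She should use medium containing glucose, glucose oxidase, catalase and bilirubin. Aeration costs photons.

Question 2: Will UnaG still blink?

Yes, it rebinds fresh bilirubin. Scavenging slows isolated UnaG's switching off about fivefold and brightens molecules in fixed cells.

Question 3: Will the cells survive?

In this medium, Cos7 cells survive over 3 hours after up to 15 minutes at 300 W/cm². Her illumination may be stronger, so she should check their health against unilluminated controls, and keep the scavenger if they cope.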